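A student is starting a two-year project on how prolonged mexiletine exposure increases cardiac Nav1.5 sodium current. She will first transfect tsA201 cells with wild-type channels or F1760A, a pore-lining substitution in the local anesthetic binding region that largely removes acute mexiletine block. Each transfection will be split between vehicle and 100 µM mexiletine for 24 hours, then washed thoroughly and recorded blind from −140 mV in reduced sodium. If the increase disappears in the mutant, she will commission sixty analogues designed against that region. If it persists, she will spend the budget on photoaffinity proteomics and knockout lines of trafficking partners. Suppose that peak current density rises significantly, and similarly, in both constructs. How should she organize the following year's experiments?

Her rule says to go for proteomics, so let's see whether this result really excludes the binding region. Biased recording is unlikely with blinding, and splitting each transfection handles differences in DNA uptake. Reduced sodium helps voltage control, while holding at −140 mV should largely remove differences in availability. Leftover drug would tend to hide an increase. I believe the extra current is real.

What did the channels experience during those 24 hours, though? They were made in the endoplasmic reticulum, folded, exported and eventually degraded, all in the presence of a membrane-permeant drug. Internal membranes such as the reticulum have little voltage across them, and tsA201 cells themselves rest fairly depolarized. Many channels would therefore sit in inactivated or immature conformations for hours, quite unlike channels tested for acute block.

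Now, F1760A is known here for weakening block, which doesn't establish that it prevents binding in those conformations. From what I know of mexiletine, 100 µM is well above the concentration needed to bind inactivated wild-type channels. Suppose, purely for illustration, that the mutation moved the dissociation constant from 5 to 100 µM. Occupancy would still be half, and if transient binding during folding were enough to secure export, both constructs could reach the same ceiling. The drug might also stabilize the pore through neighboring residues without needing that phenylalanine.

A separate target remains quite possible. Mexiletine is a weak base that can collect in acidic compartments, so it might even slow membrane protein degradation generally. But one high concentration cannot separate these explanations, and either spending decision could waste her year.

What would separate them? Lower concentrations could expose weakened binding at F1760. But if the drug stabilizes the channel through neighboring residues, the two constructs could match at every dose while the site still lies in this region. She has tested one side chain, and her decision concerns the whole pocket, so she needs to change the other contacts.

The natural first choice is Y1767, the other classic aromatic residue of the local anesthetic site, about two turns along the same helix. She should hold both budgets and spend the first few months testing Y1767A beside wild type and F1760A, with the same split transfections, 24-hour exposure and washout, comparing the drug-to-vehicle ratios directly between constructs. She should confirm that the new mutant gives measurable current and is fully available at −140 mV, so that a poorly functioning channel is not mistaken for an unresponsive one.

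If Y1767A loses the increase while wild type responds, a general slowing of protein degradation becomes a poor explanation, and the rest of the year should go to analogues aimed at that part of the pocket. That would support binding there without proving it, since a mutation can also alter folding. Proteomics and knockouts become the better investment only if the increase survives changes to this and the other neighboring contacts.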